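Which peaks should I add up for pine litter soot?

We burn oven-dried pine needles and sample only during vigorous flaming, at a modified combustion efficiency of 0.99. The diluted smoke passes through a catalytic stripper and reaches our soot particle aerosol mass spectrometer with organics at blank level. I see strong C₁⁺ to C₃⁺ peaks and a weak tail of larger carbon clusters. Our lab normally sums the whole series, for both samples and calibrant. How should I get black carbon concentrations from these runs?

Sum the whole series as your lab normally does, and use the calibration based on that same series.

The time to shorten the sum is when organic-rich smoke from smoldering fuel, with combustion efficiency around 0.8, enters the laser. Organics then appear to char inside the instrument, producing C₅⁺ and heavier clusters that can inflate black carbon about tenfold. For that smoke you would stop at C₄⁺. Your particles come from flames and arrive stripped, with organics at blank level, so there is essentially nothing to char. Real soot gives some larger clusters, and your weak tail belongs in the total.

1. Select the laser-on periods and subtract the background measured through a particle filter.

2. Fit the carbon clusters at high resolution over your usual range, separating them from any neighboring ions at the same nominal mass.

3. Handle C₁⁺ in the standard way, by multiplying C₃⁺ by your calibrant's C₁⁺/C₃⁺ ratio. Organic interference should be negligible here, but this keeps your processing consistent.

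4. Add the cluster signals, expressed in nitrate-equivalent mass.

5. Calculate BC = ΣCₙ/(RIE × CE). RIE is the relative ionization efficiency of black carbon, obtained from your calibrant over the identical cluster range, and CE is collection efficiency.

6. Correct for dilution and for particle losses in the stripper, then average over each flaming period.

Give most of your attention to CE. Bare, irregular soot spreads into a wider particle beam than coated soot, so some of it misses the laser. Check the alignment, and measure the overlap with a beam width probe if you have one. Borrowing a CE from thickly coated particles would tend to make your concentrations too low.

For an independent check on the mass scale, collect a quartz filter downstream of the stripper and compare its thermal-optical elemental carbon with your concentration at that point.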